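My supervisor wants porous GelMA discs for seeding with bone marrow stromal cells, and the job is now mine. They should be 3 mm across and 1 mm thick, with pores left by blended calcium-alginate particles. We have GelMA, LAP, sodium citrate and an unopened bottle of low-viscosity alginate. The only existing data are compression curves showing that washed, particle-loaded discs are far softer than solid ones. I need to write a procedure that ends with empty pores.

Those curves don't tell me the pores are empty. A modulus drop of tenfold or more is expected even with partial leaching. Citrate strips out calcium, but the polymer then has to diffuse away, and our bottle could easily be 170 kDa despite its label. Chains that long can still be inside after two days, probably caught in the GelMA network. The step that matters most is getting them down to about 16 kDa before I embed anything.

1. I'll stir aqueous sodium alginate at 20 mg/mL and 80 °C for three days, keeping it covered.
2. I'll dialyze against water with 3.5 kDa tubing, because 12–14 kDa could let the short chains out. Then I'll freeze-dry a small batch, as 20 g would need 8–10 days.
3. I'll redissolve at 20 mg/mL, gel in 13 mg/mL calcium chloride and blend for 30 seconds. After a gentle five-minute spin, I'll pour off the supernatant.
4. For each gram of dry GelMA, I'll mix 16 g of wet particles into the 10% w/v GelMA solution containing LAP.
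5. I'll cast at 1 mm, chill for 15 minutes at 5 °C, cure for ten minutes at 365 nm and 10 mW/cm², and punch the discs.
6. I'll leach for 48 hours at 37 °C in 55 mM sodium citrate in PBS, whose phosphate also captures calcium, and then rinse out the citrate.

Cells go on afterwards. If they were embedded, I'd have to stop at 20 minutes and live with residue.

The evidence is qualitative and other groups' experience is mixed, so I need my own check. I'll make fluorescein-labeled pilots with treated and untreated alginate and image their centers before and after leaching. Lingering signal in the treated discs means a longer soak and, if available, gel permeation chromatography. Even a dark center won't rule out traces or prove that the pores connect.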